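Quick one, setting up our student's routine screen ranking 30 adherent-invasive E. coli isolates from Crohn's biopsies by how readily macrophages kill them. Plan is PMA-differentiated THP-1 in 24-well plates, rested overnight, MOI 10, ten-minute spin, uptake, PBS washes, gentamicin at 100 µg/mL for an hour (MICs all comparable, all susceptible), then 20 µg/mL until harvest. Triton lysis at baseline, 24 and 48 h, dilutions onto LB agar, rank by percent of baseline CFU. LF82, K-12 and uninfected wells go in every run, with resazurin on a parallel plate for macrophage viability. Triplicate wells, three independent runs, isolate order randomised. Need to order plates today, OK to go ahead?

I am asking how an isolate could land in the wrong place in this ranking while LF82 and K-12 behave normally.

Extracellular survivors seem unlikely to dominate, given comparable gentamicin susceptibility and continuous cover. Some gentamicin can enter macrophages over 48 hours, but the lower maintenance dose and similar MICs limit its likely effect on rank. But does a bacterium have to be killed by a macrophage to vanish from the lysate? One that leaves alive dies in the gentamicin and scores identically. If isolates differ in how often they exit, two days of cumulative loss could reorder them while both reference strains behave. Resazurin could look normal too, since a few heavily infected cells can spill many bacteria without much changing the well's metabolism. The way to tell is to catch the departing bacteria alive.

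Order the plates, but wash twice and switch to antibiotic-free medium two hours before the 24 and 48 h harvests, then plate both supernatant and lysate. Shorten that window if timed counts of macrophage-free supernatant show an isolate multiplying within it. Report release beside retention, because low retention suggests killing only when release is also low.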